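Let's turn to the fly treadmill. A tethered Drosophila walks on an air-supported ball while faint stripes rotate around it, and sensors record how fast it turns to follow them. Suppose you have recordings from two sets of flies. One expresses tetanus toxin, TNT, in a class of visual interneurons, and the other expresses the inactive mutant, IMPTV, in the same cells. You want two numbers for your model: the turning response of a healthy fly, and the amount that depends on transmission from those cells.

Which recording gives you the healthy fly? Possibly neither. The inactive toxin cannot cut synaptobrevin, but expressing it can still weaken a behavior, so those flies may land partway between normal and silenced. Indirect toxicity is the suspected reason, although that is unproven. Put their score in your model and your healthy fly may turn too slowly.

So go back and breed flies that express no toxin of either kind, using UAS-TNT and the driver's empty landing site. Match the backgrounds, and put all three genotypes on the ball in the same sessions. The new group's mean is your first number.

Now subtract, putting Tukey confidence intervals on all three differences. Non-expressing minus TNT is everything you lost. Non-expressing minus IMPTV is what you lost without any cutting. IMPTV minus TNT, given similar expression, is your second number, the extra loss from blocking transmission.

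Could you just scale up the old scores? No, because there is no general correction factor, and sometimes there is no gap. Until you measure it with your driver and your stripes, say that normal turning may be higher.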